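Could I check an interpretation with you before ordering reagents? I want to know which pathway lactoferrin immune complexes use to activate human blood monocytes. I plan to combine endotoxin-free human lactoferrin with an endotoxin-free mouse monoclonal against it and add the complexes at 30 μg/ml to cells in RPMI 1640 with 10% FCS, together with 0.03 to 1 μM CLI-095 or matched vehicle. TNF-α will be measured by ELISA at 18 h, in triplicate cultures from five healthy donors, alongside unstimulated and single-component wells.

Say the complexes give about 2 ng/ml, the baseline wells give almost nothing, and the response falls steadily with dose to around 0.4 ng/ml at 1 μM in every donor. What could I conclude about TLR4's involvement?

You could conclude that most of the TNF-α response, about 80% at your top dose, depends on TLR4 signalling.

My first thought is whether the drug could simply be making the monocytes sick or unable to produce TNF-α. To explain your result, it would have to disable most of their output at 1 μM or less. But CLI-095 binds a cysteine in TLR4's intracellular domain and blocks adaptor recruitment, and yours is its usual selective range, where cells stay viable and other TLRs still signal. The matched vehicle covers the solvent, and a graded fall in all five donors is what I'd expect from inhibiting the target. General suppression isn't a credible explanation here.

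With endotoxin-free components and silent single-component wells, the activity belongs to the complex. I'd word it as "lactoferrin immune complexes induce TNF-α largely through TLR4-dependent signalling". That leaves open whether they bind TLR4 directly or cooperate with Fc receptors, and the remaining 0.4 ng/ml could be incomplete inhibition or another pathway. Go ahead and order.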